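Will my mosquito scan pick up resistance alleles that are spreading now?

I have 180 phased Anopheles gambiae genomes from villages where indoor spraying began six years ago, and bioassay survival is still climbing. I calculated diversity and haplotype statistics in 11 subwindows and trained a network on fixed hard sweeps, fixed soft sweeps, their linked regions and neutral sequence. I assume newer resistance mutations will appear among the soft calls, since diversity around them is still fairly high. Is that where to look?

Few will land there. Having seen only fixed sweeps, your network will probably label most partial hard sweeps linked, including perfectly centered ones, apparently mistaking them for flanks.

Move to nine classes by simulating partial hard and partial soft sweeps, each both centrally and in random flanking subwindows, ending at frequencies between 0.20 and 0.99. You should then catch most partial hard sweeps while keeping similar accuracy on the original five classes. The evidence across labs is mixed, so confirm this by comparing both networks' held-out confusion matrices under your population's history.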